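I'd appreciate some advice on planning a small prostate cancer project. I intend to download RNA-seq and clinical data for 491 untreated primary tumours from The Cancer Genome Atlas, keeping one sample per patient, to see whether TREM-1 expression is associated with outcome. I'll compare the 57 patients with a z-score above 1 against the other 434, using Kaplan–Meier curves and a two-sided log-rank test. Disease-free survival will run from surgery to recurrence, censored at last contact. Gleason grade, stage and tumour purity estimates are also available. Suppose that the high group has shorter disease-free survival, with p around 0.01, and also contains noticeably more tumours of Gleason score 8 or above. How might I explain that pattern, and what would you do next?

The information here lies in the recurrences. Assuming roughly 90 events, about ten would be expected among the 57 high patients, so p near 0.01 implies about eighteen observed and a hazard ratio near two, with wide uncertainty.

Grade could supply much of that. If Gleason 8 or above carries roughly fourfold risk and makes up, say, 65% of the high group against 38% of the rest, grade alone gives a hazard ratio around 1.4. TREM-1 is also mainly a myeloid gene, so bulk expression may reflect infiltration rather than cancer-cell expression.

The cutoff is a smaller concern. Searching many thresholds could manufacture this p-value, but one fixed beforehand gives a valid test and mostly costs power.

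The likeliest explanation is a real association in which TREM-1 marks higher-grade, more inflamed tumours, without establishing causation or independent prognostic value. The next step is a Cox model with continuous log expression, Gleason grade, stage and purity, which about 90 events can support. The hazard ratio will probably shrink. Shrinkage to near one would suggest TREM-1 mainly tracks known pathology, whereas a persisting effect would justify an independent cohort and tissue staining to identify the expressing cells.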